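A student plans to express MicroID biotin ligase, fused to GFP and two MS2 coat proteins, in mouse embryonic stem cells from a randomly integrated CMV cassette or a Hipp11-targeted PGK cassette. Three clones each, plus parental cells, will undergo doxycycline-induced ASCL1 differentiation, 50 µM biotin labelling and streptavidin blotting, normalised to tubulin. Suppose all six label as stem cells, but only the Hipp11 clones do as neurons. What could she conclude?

She could conclude that the Hipp11-targeted PGK cassette maintains labelling activity through neuronal differentiation, whereas the randomly integrated CMV cassette does not, so the Hipp11 clones are the ones to use.

Labelling in all six stem cell clones shows that both cassettes make a functional ligase, and the Hipp11 neurons show that it works after differentiation. Parental cells identify endogenous biotinylated bands, tubulin controls for loading, and agreement among three clones makes a clonal accident unlikely. The probable explanation is silencing of the CMV cassette, which loss of GFP and transcript would support. Because promoter and integration site changed together, the advantage belongs to the combination and cannot be assigned to either alone.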